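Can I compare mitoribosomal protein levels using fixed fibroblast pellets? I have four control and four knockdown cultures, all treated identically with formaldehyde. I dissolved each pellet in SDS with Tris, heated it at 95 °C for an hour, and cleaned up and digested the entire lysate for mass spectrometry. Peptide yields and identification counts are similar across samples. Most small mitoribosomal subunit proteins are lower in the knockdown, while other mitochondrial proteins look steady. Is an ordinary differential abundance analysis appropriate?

You digested the entire lysate, so each protein contributes to the measurement whether or not it stayed attached to its partners. An ordinary abundance analysis is appropriate.

Formaldehyde and SDS cause trouble for the small mitoribosomal subunit when the extract is separated by size to infer assembly. Matrix complexes may be too sparsely linked to survive SDS, and their proteins then move into monomer fractions. You selected nothing by size, so that cannot explain your decrease.

Filter identifications at your usual false discovery rate, log-transform and normalize the intensities, and inspect replicate agreement and missing values. Compare the groups with a moderated t-test and correct for multiple testing. Plot the small-subunit fold changes beside those for the large subunit and other mitochondrial proteins to see how specific the effect is.

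If the difference holds, report reduced abundance of small-subunit proteins. A claim about how the remaining proteins are assembled would need a separate measurement, such as a native sucrose gradient.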